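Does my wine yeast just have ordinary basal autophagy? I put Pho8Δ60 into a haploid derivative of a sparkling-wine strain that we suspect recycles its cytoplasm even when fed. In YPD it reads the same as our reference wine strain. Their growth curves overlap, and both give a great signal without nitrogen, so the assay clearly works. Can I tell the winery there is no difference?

**Best answer:** Not yet. Fast division dilutes activated enzyme toward background, however well your growth curves match. Starved cells hardly divide, so they cannot reveal this problem. Give both log-phase strains 200 mM freshly dissolved hydroxyurea, then compare protein-normalized activity after four and eight hours with starting values. Constitutive autophagy should lift your candidate while the reference stays level. If both rise, suspect drug stress. The evidence is limited to one Atg13 allele, so check that your wine strains actually slow down and keep Sch9 phosphorylated, showing that TORC1 is still on.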